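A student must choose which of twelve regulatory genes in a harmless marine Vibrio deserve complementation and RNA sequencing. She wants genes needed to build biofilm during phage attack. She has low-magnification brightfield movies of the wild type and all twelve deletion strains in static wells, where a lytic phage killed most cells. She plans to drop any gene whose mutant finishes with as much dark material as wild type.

Before dropping any gene, she should repeat the plate with a matrix synthesis knockout, with and without phage, and use it to define what must not count.

Question 1: How could her original shortlist go wrong?

Answer: Following lysis, matrix-poor mutants can form large aggregates that wild type does not. Their darkness can mask a severe defect, so she could discard the very genes she wants.

Question 2: How should she rescore the movies?

Answer: She should segment all wells identically and compare infected knockout objects with wild-type colonies over time. She then sets one maximum area that separates them, sums inverted intensity in the retained objects, and records aggregates separately. Confluent growth or overlapping sizes require matrix labeling instead.

Question 3: What justifies committing to sequencing?

Answer: In wells withheld from calibration, the infected knockout should approach zero while small and merged true colonies remain. The shortlist should withstand nearby cutoffs and agree with a matrix reporter, because this filter is little tested and cannot establish a defect alone.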